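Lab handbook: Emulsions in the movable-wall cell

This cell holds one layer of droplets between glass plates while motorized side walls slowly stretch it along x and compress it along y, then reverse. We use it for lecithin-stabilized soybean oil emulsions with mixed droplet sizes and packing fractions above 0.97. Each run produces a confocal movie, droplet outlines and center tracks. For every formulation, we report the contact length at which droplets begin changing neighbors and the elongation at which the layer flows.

Do not assume that a contact survives until its two water junctions meet. It can collapse suddenly while about one junction width is still flat, even between non-adhesive droplets. The mechanism is unknown and the evidence covers one emulsion system, so calibrate each formulation.

1. Locate the onset of rapid collapse in many exchanges, recording flat length, junction width and junction center separation. This step matters most. Take one junction width of flat contact as your first estimate, because slow walls do not ensure slow contacts.

2. Repeat at other frame rates and wall speeds, since a last snapshot gives only an order of magnitude. Omit the yielding analysis whenever shear outpaces droplet relaxation.

3. Measure packing fraction φ at the equatorial plane, and droplets per area ρ, in every movie. Packing strongly affects yielding, and mixtures with large adhesion differences can compact during cycling.

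4. Triangulate the centers to quantify stored deformation. Give each triangle a tensor Q along its long axis, with magnitude ln(aspect ratio)/2, and take the area-weighted mean.

5. Calculate the reversible fraction f = (dQxx/dt)/Vxx, where Vxx is the pure shear rate and the derivative follows the flow. Average numerator and denominator over time before dividing, because instantaneous ratios are noisy.

6. Set q = sign(Vxx)Qxx so that both stroke directions share a curve. Fit f = 1 − 0.5 exp[(q−Q*)/λ] for yield elongation Q* and width λ. Verify the fit by integrating dQxx/dt = fVxx and comparing with the observed shapes.

7. Run quasistatic vertex simulations with matching polydispersity and strain amplitude at several cutoffs ℓ = α√((1−φ)/ρ). Fit α to the measured Q*(φ), starting near 4.4, since the classical 2.0 tends to delay yielding. The result is model dependent, so compare ℓ with the center separations from step 1.

8. Reject simulations with ℓ√ρ above about 0.3, where they become unreliable. With α = 4.4, samples below φ ≈ 0.995 must rely on direct imaging.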